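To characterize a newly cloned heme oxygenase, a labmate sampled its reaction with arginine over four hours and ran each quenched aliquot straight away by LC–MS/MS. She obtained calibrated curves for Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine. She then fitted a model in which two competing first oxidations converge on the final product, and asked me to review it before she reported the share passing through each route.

Reporting those shares could credit the enzyme with a route it never uses. Her model lets monohydroxyarginine come only from arginine, yet it can also come from uncatalyzed breakdown of dihydroxyarginine. Prompt injection helps, but cannot undo decay during incubation.

The missing experiment is to let her samples stand. She should measure fresh, protein-free supernatants with an internal standard, then again after hours, a day and a week at room temperature. An isomer that accumulates at the expense of dihydroxyarginine needs a nonenzymatic arrow in her model.

To size that arrow, she can fit the dihydroxy concentration to D(t) = D₀exp(−kt) and take f as isomer gained per D lost. Multiplying f·k by the area under her original dihydroxy curve, including handling time, estimates how much isomer came from breakdown. A clear surplus would point to another source.

Support for reversion is still narrow, and quenching may change its rate. I would keep both branches only with independent evidence, starting with whether the enzyme converts each isomer onward.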